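A protein chemist would naturally assume that dissolving a tissue with collagenase ruins the chance of measuring its collagen IV, since the fragments escape ordinary mass spectrometry searches. Yet it remains among the strongest signals, probably because its end domains resist the enzyme.

A microscopist might equally think it pointless to add antibodies to brain sections already digested with protease. But restaining can brighten them considerably, possibly because surviving binding sites become accessible. Both people have mistaken damage to the whole for loss of the little piece they detect.

Now try this one.

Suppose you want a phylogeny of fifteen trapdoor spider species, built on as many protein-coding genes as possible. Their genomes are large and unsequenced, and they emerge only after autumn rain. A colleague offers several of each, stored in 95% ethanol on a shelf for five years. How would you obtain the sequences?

Did you cross off RNA because of that shelf? Then you reasoned like our chemist. Storage stands where the enzymes stood, and the little pieces are stretches of transcript that software can join by their overlaps. They probably persist because ethanol removes water. Ignore them and you may settle for tens of genes when a hundred times more are available.

So begin with RNA from those very specimens. They can yield thousands of shared single-copy genes, with roughly 90% of the BUSCO reference set recovered. Save a voucher, blot another animal dry, and powder it over liquid nitrogen. Extract with 900 µl of TRIzol plus glycogen, using more for big spiders, then amplify the cDNA and sequence 250 bp paired ends. Pilot a few and keep spares, because the failure rate is unknown.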